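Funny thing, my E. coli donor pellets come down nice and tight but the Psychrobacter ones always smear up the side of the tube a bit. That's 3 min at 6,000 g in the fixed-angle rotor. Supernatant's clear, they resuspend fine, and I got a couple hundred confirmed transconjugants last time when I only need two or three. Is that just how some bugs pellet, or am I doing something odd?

That's just how some bugs pellet, and you're doing nothing odd. In a fixed-angle rotor, cells hit the outer wall and then slide down, so strains with stickier surfaces or a little capsule tend to leave a streak. With a clear supernatant, easy resuspension and a couple hundred transconjugants, I wouldn't change anything.

Just spin with the hinge facing outward, pipette off from the opposite side, and rinse that wall when you resuspend so the smear comes along too.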